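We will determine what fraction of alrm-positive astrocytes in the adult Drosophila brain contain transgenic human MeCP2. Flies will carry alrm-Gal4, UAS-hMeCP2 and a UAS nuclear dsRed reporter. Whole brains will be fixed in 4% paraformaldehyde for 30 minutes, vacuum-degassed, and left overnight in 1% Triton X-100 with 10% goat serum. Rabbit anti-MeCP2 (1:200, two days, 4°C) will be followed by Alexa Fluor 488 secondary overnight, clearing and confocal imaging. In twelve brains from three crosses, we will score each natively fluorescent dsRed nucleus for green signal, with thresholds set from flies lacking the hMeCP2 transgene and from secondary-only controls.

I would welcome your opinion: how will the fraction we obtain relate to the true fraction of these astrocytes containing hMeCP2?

Let's picture ourselves as an hMeCP2 molecule in an astrocyte nucleus. The brain is dissected and placed in paraformaldehyde, which crosses such a small tissue quickly and crosslinks us to our surroundings. Provided that brains are fixed promptly, there is little time for degradation or export. The long incubations that follow therefore act on a fixed snapshot.

Now we wait for antibody. Our neighbour dsRed needs none, so a deep nucleus could glow red while we remain unstained, and negative controls would never reveal it. To distort the fraction appreciably, a sizeable part of the brain would have to stay inaccessible. But a fly brain is only roughly 150 to 200 micrometres thick, and astrocyte cell bodies lie at the edges of the neuropil, many fairly near the surface. Degassing removes tracheal air, overnight 1% Triton opens the membranes, and the primary has two days to arrive, followed by a night for the secondary. Those are generous conditions for this tissue. A fall in green positivity with depth would expose a problem in the stacks we already collect, but we shouldn't expect much of one.

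At the microscope, could a nucleus without us look green? Immature dsRed emits some green light, but it would have to exceed a threshold set on flies lacking hMeCP2. As long as those flies carry the driver and reporter, that contribution is already included. Native dsRed also tolerates this fixation and ordinary aqueous or glycerol clearing, so we keep our denominator.

We should obtain a fraction close to the true fraction of alrm-positive astrocytes containing hMeCP2, with perhaps a slight undercount of nuclei holding very little. If many red nuclei lack green signal, the likeliest reading is that they really contain little or no hMeCP2.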